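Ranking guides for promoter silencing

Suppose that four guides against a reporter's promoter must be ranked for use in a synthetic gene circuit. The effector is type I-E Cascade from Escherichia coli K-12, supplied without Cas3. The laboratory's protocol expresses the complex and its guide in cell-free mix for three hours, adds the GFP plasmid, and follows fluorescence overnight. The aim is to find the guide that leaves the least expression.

Most people would first follow the protocol and compare each guide's final fluorescence with that of a nontargeting control. Here that is the right choice.

A head start becomes a concern when the effector is the RNA-targeting type III-A Csm complex, whose repression can disappear after pre-expression. Csm screens should therefore begin with all plasmids added together and include targets early in the transcript. This effector, however, is type I-E Cascade. It blocks transcription by remaining bound to DNA, and making it in advance strengthens repression. The three-hour incubation can stay.

1. Confirm that each of the four targets has a functional protospacer adjacent motif (PAM).
2. Prepare a nontargeting control and a control in which the target has a poor PAM. Pre-expression can produce modest repression even at a poor PAM, so this background needs measuring. If that control uses a different reporter, give it its own nontargeting reaction.
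3. Incubate the Cascade and guide plasmids in the mix for three hours at 29°C, keeping DNA amounts equal across conditions.
4. Add the same amount of reporter to each reaction, divide it between duplicate wells, and read for 16 hours. Include wells containing only mix as the blank.
5. Average the duplicate endpoints and calculate relative expression as (targeting − blank)/(nontargeting − blank).
6. Perform three independent experiments and compare conditions with Welch's t-test.

Rank the guides from lowest to highest relative expression, and choose one that represses clearly more than the poor-PAM control. If several bring fluorescence down to the blank, report them as tied, since the assay cannot separate them. State the incubation time with the ranking, because the values describe a complex that was present before its target arrived.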